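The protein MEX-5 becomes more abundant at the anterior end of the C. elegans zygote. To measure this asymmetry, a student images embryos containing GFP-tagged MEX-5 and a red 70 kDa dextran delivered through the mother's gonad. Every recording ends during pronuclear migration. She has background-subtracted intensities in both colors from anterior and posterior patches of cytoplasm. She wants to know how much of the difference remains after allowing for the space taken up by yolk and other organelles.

Begin with what a patch of cytoplasm emits. If a fraction v of its volume is accessible, its green intensity is G = a × v × c, where c is protein concentration and a is a detection factor. Likewise, red intensity is R = b × v × d, where d is dextran concentration. Assuming both molecules reach similar spaces, division removes v:

G/R = (a/b) × (c/d).

Comparing anterior (A) with posterior (P) removes the detection factors:

Q = (G_A/R_A)/(G_P/R_P) = (c_A/c_P)/(d_A/d_P).

Thus Q equals the protein asymmetry provided that the tracer concentration is equal in both places. A tracer enriched f-fold at the measured site would make Q f-fold too small. That happens with dextran in the spindle region after nuclear envelope breakdown, where polyethylene glycol is the better starting reference.

These recordings stop during pronuclear migration, when the envelopes are intact and no mitotic spindle exists. The student can therefore keep her dextran, calculate Q for each embryo at a matched stage, and report the mean and spread.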